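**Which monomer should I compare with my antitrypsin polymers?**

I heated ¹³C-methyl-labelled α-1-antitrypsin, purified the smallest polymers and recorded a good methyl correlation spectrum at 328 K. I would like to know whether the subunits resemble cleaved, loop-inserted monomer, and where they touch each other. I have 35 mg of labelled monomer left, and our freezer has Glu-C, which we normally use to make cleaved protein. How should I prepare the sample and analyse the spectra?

**Best answer**

Make the reference with chymotrypsin, which cuts the reactive loop at the canonical P1–P1′ bond. Glu-C cuts at P5–P4, leaving the strand that enters sheet A four residues short. That moves two clusters of methyl peaks around the base of the sheet by up to about 0.3 ppm, and they would look just like the contacts you hope to find. Neither high thermal stability nor a similar crystal structure excludes this artefact.

Chymotrypsin traps much of the antitrypsin in covalent complex. Accept the loss, because you can still recover enough free cleaved protein for a two-dimensional spectrum.

1. Run a small pilot digest, since protease activity varies.
2. Mix bovine chymotrypsin and antitrypsin at about 1:1.5 by moles, with antitrypsin in excess, and leave them overnight at 37 °C.
3. Stop the reaction with an inhibitor cocktail covering serine proteases.
4. Separate by anion exchange in 20 mM Tris, pH 8.0, using a 0–1 M NaCl gradient. Pool fractions that SDS-PAGE shows to be free of complex and intact monomer. Mass spectrometry can confirm the cut.
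5. Record the reference in your polymer's buffer at 328 K.
6. If you need assignments, obtain them from a larger Glu-C batch near 321 K, where deuteration is unnecessary. Transfer them to the reference and polymer, beginning with peaks within 0.05 ppm in ¹H and allowing larger moves only where structurally sensible.
7. Calculate Δδ = √[ΔδH² + (ΔδC/4)²] and map it onto the structure, paying attention to valines 145, 173, 311 and 321.

If possible, compare the polymer with both products under identical conditions. Differences seen only against the Glu-C product come from strand length. Expect small heat-induced polymers to overlay the chymotrypsin product almost perfectly. Such a match establishes the subunit's conformation, but constrains the linkage only indirectly.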